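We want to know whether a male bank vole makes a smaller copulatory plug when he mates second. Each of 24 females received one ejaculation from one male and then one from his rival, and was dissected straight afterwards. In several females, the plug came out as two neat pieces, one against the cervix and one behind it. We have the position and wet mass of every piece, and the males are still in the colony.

Start from what each male leaves. Let A be the first male's retained mass and B the second male's deposit. Some amount x of that deposit can join the older material at the cervix, because the plug need not break where the ejaculates meet. With only second-male material behind the break, the cervical and rear masses are:

C = A + x

R = B − x

Assigning by position assumes that x is zero. Otherwise it overstates A and understates B, both by x. Two weighings cannot determine three unknowns, so only the total, C + R = A + B, is recoverable. Whatever the first male lost appears in neither equation.

Therefore, record positions, masses and totals, but enter both males' masses as missing for these plugs. Exclude them from individual mass analyses and report their number. The evidence is too thin to supply a standard x.

Measure each male's plug size in a single mating after at least a week's rest, or use seminal vesicle mass after checking that it predicts single-male plug mass. These describe his usual plug size. Testing mating order itself requires plugs confirmed by isotope labelling to be his alone.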